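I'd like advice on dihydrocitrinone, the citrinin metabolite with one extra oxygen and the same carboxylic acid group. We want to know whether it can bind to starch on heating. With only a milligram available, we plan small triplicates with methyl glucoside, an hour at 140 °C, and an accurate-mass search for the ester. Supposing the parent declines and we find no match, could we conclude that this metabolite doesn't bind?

Your conclusion would rest on a model that hasn't been checked for this compound. Until it has, a failure to find product could belong to the compound, the model or the search, and the result cannot tell you which. Here you might credit the metabolite with an inability to bind that really reflects using a glucoside for starch.

Citrinin gives reason for caution. Methyl glucoside consumes it while producing almost no recognisable conjugates, yet digested starch reveals them at m/z 369.154 and its glucose homologues. These have lost both water and CO₂, and the intact ester is hardly seen. Because the model's failure is unexplained, and it works for other mycotoxins, this is only a suspicion for your compound.

Spend your standard on a direct test. Dry 200 µg onto 100 mg soluble starch per replicate, heat as planned, then digest with 100 µL heat-stable α-amylase in 2 mL water at 95 °C for 30 minutes. Include starch alone, metabolite alone, and citrinin with starch as a positive control. Search within 5 ppm for both calculated glucose products, the intact ester at m/z 429.139 and the decarboxylated form at 385.149, along with homologues 162.053 higher. Report binding as undetected only if these are absent while the citrinin digest shows its 369.154 peaks.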